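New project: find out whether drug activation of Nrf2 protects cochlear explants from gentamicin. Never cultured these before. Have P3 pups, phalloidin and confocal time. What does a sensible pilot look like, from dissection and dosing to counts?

Start by finding a gentamicin dose that kills about half the outer hair cells, then test protection. Allow a litter for dissection practice.

- Dissect in cold HBSS, remove the stria and lay the epithelium hair cells up on collagen-coated coverslips.
- Recover overnight at 37°C and 5% CO2 in shallow DMEM/F12 with N2, 1% serum and ampicillin. Avoid streptomycin, which is itself ototoxic.
- Try 0, 50, 100 and 200 µM gentamicin for 24 hours.
- At your chosen dose, compare vehicle, activator, gentamicin and both. Sulforaphane at 1 to 5 µM is a reasonable start, added 16 hours beforehand and maintained. Aim for six explants per group, pairing each pup's ears across treatments.
- Fix in 4% paraformaldehyde for 30 minutes, permeabilise and stain with phalloidin. Add myosin VIIa if possible, because cells can survive without bundles.

Take z-stacks and count inner and outer hair cells blind per 200 µm at matched apical, middle and basal positions. Analyse these separately, as the base is most vulnerable.

Confirm Nqo1 induction by qPCR in spare explants. If you see protection, test Nrf2 dependence with knockout tissue and use fluorescent gentamicin to exclude reduced uptake.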